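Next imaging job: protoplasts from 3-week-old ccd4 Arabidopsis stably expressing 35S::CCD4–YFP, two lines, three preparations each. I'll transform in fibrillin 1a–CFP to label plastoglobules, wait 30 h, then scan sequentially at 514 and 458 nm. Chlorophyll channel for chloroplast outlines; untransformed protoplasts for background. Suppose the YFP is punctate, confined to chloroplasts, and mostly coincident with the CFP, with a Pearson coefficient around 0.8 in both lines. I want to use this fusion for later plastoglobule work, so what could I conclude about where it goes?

Coincident puncta could arise optically if one fluorophore appeared in both channels. However, 514 nm barely excites CFP, and although 458 nm weakly excites YFP, a normal CFP detection window below about 500 nm excludes nearly all its emission. Sequential scanning and the background protoplasts make crosstalk or autofluorescence an unlikely source of a correlation as high as 0.8.

Overexpression is the other consideration. A 35S-driven fusion can aggregate, and extra fibrillin can enlarge or cluster plastoglobules. Independent aggregates would not, however, mostly coincide with the marker in two lines. The marker would have to recruit CCD4 wholesale to create a false location, which is unlikely and would be apparent from a different YFP pattern in neighbouring protoplasts that received no CFP. Clustering would change the size and number of puncta without changing their identity. Shared confinement to chloroplasts can also raise the Pearson coefficient, but it cannot explain spot-for-spot overlap within them.

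The reasonable conclusion is that CCD4–YFP is imported into chloroplasts and localises predominantly to plastoglobules in these protoplasts, consistently in both lines. That supports using it for later plastoglobule work. Individual plastoglobules are often below confocal resolution, so puncta may represent clusters, and a minor thylakoid or stromal pool remains possible. Whether the fusion is enzymatically active is a separate question, which rescue of the ccd4 carotenoid phenotype would answer if the later work requires it.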